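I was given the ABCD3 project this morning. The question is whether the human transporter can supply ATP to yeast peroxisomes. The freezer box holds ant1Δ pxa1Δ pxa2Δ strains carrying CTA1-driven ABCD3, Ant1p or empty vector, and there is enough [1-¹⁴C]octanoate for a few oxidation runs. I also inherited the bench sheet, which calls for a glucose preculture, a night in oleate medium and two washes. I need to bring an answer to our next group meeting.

I must replace the night in oleate with a night in 2% ethanol medium, free of added fatty acids and Tween 80. Otherwise the cells will make oleoyl-CoA, which seems to compete with ATP for ABCD3. The two washes would not rescue the signal, and Ant1p would work regardless, making a false negative look convincing. I can afford weaker induction because ethanol-grown cells still oxidize enough octanoate.

I will preculture for at least 24 hours in selective 0.5% glucose, then grow on ethanol at 28°C. Washed cells go into glucose-free saline at an OD600 of 1, and I will dilute them tenfold into saline with 50 mM MES at pH 6 and 10 µM labelled octanoate. After a sealed hour at 28°C, I will add perchloric acid and trap CO₂ overnight in NaOH. I will compare (labelled CO₂ + acid-soluble products) / (time × cell number) with identically grown vector.

Competition has not been shown with purified protein, so I will see whether adding oleate narrows the gain. Any positive also needs peroxisomal ATeam confirmation, since CoA supply affects oxidation too.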